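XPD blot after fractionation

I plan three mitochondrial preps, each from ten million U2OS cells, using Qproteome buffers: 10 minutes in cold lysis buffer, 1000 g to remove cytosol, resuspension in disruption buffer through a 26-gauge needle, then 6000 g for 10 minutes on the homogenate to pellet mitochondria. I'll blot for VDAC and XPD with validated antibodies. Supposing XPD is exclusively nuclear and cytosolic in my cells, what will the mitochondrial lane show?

The outcome depends on where the nuclei go. The first lysis permeabilises the plasma membrane, and the 1000 g spin leaves cytosol in the supernatant while pelleting nuclei together with mitochondria. Needle disruption frees the mitochondria but does not remove the nuclei. As written, this homogenate goes straight to 6000 g, which pellets nuclei, nuclear fragments and unbroken cells as well.

Residual cytosol should be a minor contributor, since most has been discarded. Nuclear carryover is much larger, because essentially all the nuclei remain. Some XPD may leak out, but much is held in nuclear TFIIH, and even a modest retained fraction would be detectable. VDAC only confirms that mitochondria are present, and antibody validation cannot reveal which compartment supplied the protein.

The mitochondrial lane will therefore most likely show both VDAC and a clear XPD band near 87 kDa in all three preps, despite there being no mitochondrial XPD. The fix is to spin the homogenate at 1000 g for 10 minutes, transfer the supernatant, and only then pellet at 6000 g and wash. Lamin B1 or histone H3, plus a cytosolic marker, should be blotted alongside. XPD should then be faint or absent, with any remainder tracking contamination.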